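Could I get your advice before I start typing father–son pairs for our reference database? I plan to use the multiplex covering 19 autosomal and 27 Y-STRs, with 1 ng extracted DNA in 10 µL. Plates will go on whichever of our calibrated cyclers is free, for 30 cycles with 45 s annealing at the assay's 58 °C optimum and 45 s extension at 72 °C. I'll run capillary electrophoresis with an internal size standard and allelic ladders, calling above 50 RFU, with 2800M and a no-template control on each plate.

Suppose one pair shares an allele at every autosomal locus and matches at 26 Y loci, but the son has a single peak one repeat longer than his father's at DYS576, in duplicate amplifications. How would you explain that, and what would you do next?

DYS576 is what jumps out, because it's one of the rapidly mutating Y-STRs, changing in roughly 1 to 2% of transmissions. A gain of one repeat is just what replication slippage usually produces. Across 27 Y loci, including some fast ones, I'd expect very roughly one true pair in ten to differ somewhere. So my explanation is a mutation in the father's germline.

Could using different cyclers have done it? A small temperature difference can change peak heights or cause weak loci to drop out, but it won't replace an allele with one four bases longer, and your machines are calibrated. Stutter doesn't fit either, since it's usually a repeat shorter and sits beside a much larger parent peak. The son has a single peak, twice, from a comfortable 1 ng input. A sizing shift would also show in the ladder, 2800M or neighbouring loci. I see no reason to change your setup.

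Then there's the relationship itself. The Y haplotype alone can't distinguish the father from his male-line relatives, but sharing an allele at all 19 autosomal loci is strong support for paternity, and one step at a fast Y locus barely dents it.

Next I'd review the two electropherograms as usual and calculate the combined paternity index, using a locus-specific mutation rate for DYS576 if you include the Y evidence. Keep the pair, enter each man's allele as observed, and log a one-repeat gain, along with the father's age at the son's birth if you have it. Your duplicates are adequate confirmation, and sequencing is only needed if you want the repeat structure. Count this transmission in your mutation-rate estimate, but use only one member of each pair, conventionally the father, for population allele and haplotype frequencies, since those assume unrelated donors.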